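Dear student,

A protein can be plentiful and still look scarce if the patch that we detect it by is out of reach. An antibody may stain its target beautifully across a cell, yet miss small nuclear bodies where a fluorescent tag shows that same protein. Perhaps the site is masked there, or perhaps the antibody cannot get in. Either way, success in one location doesn't vouch for another. That brings me to your project.

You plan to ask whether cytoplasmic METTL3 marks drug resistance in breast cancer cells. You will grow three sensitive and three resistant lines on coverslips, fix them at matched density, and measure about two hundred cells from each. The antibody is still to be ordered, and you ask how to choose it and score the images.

You will be tempted to judge a reagent where its signal is brightest, and then rely on it somewhere else. For you, the nucleus is the reassuring region, and the cytoplasm is the counterpart of those bodies. An antibody blind there would make all six lines look alike, and cost you a real marker.

Abcam ab195352 has just this weakness, possibly because partners or conformation hide its epitope. It passes knockdown validation and detects both pools on westerns, yet in immunofluorescence it largely misses the cytoplasmic one. Order Proteintech 15073-1-AP. Try 5 mM aspirin plus 3 mM nicotinamide for 24 hours as a cytoplasmic positive control, and check that the antibody follows tagged METTL3 through that shift. Compare each line with blotted fractions too. Once these agree in direction, subtract each compartment's background and report both intensities alongside their ratio.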